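A neuroscientist would naturally assume that a calcium indicator merely reports firing. Yet strong expression of a slow indicator makes neurons of the mouse dentate gyrus more excitable, possibly by buffering calcium. Seizures can follow weeks later, and be missed by checks at the start and finish.

Yeast geneticists place similar trust in a tagged fragment used to follow prion aggregates. Adding it can erase the size difference between normal and mutant aggregates, possibly because it attracts the chaperones that break them up. Both tools take part in the events that they are meant to record.

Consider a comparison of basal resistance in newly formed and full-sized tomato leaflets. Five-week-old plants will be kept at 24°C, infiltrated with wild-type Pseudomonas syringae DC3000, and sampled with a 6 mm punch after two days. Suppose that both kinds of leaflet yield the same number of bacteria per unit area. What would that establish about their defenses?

The measuring tool is a pathogen equipped to alter its host, and an active tool can bring different starting states to one endpoint. Like the indicator, it shifts the baseline. Like the yeast fragment, it might also close the gap between groups, so that a real advantage of one leaflet age is dismissed. Matching counts would establish only equal growth of this strain.

In Arabidopsis, young and mature leaves can support equal wild-type populations while a coronatine-deficient mutant multiplies more in the young ones. Coronatine probably conceals the difference by dampening salicylic acid defenses. Findings vary among laboratories, and for tomato this is a suspicion to test.

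A tracer can be left out, but bacteria cannot. Infiltrate an existing coronatine-deficient mutant beside its parent, piloting OD600 0.0002 and verifying equal starting counts. Compare the age difference in log counts between strains over three experiments. A gap seen only with the mutant would indicate resistance that the wild type overcomes.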